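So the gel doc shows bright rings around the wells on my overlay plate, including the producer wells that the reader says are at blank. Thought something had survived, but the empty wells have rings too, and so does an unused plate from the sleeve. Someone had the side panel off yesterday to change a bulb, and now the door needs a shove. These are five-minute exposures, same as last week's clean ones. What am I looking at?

You're almost certainly looking at a light leak, with room light reflecting off the well rims. An unused plate has nothing alive in it, and a door that needs a shove suggests the side panel went back slightly out of line or is pinching a seal or cable. The rings give you no reason to doubt the reader.

The quickest test is to image the unused plate for five minutes with the room lights on, then again with the room dark, the monitor off and a black cloth over the cabinet. Use the same fixed display range for both, since autoscaling makes even faint background look bright.

1. If the rings fade or vanish, it's a leak. With the unit unplugged, loosen the panel, free anything trapped, and reseat it so that the door closes easily before you tighten the screws. To find any remaining gap, shut a lit torch inside and look along the seams in a dark room once your eyes have adjusted. Black foil tape will seal a seam, and black foam strip will replace a damaged door seal.

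2. If they stay the same, look for light inside the cabinet. The repair may have uncovered an indicator LED, or the new bulb may glow for a while after switching off. An exposure of the empty cabinet can help locate it. Cover any LED, and leave the lamps off for ten minutes before imaging.

3. If they fade over successive exposures with the door kept shut, it's afterglow from the bulb or the plastic, especially if the plates are white. Skip the lit preview, let the plate sit in the dark for ten minutes, and take the white light picture last.

Until it's fixed, imaging in a dark room with the cabinet draped and its vents clear should get you by. Retake the overlay plate that way today, with the unused plate beside it as your check.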